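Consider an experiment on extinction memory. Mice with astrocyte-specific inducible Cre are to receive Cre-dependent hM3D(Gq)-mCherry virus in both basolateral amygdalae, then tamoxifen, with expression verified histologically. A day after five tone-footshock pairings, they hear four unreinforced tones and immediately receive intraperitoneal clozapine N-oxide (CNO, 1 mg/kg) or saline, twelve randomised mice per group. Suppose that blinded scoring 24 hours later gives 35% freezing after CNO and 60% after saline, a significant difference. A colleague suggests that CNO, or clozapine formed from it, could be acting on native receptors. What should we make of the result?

Let's imagine we credit the astrocytes and turn out to be wrong. Which step would our controls have missed? Histology shows where the receptor is, and saline covers handling and injection, but only one group gets CNO. A native drug effect would pass both checks.

How large would it need to be? We need a 25-point fall in freezing a day after one dose. Mice do convert some CNO to clozapine, but 1 mg/kg yields low exposure, generally below that needed for obvious behavioural effects. Dosing follows the tones, so it cannot alter how they were experienced, and both compounds should be largely cleared by testing. That leaves an effect on consolidation, which is possible, but this much from so little clozapine is unlikely. Activating an overexpressed Gq receptor in the amygdala is a much stronger candidate.

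We should also ask which memory changed. Four tones give only weak extinction training and could trigger reconsolidation, so freezing alone cannot separate stronger extinction from a weakened fear memory.

We can reasonably read this as astrocytic Gq activation reducing later freezing, consistent with enhanced extinction. CNO versus saline in mCherry-only mice would test the colleague's suggestion directly, and we should expect little difference. Renewal or spontaneous recovery would support the extinction interpretation.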